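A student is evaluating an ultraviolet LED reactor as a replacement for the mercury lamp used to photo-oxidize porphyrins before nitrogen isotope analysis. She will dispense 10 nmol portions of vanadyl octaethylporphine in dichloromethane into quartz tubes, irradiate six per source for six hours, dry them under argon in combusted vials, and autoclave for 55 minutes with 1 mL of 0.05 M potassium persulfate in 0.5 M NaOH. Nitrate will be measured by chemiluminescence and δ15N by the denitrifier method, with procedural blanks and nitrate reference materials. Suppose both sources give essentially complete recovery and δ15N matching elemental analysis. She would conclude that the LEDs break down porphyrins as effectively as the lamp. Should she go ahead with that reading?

The measured nitrate is the product of two successive oxidations, ultraviolet treatment and alkaline persulfate digestion. Crediting the result to the light requires that recovery actually depend on how well the first step worked.

The digestion supplies 50 µmol of persulfate. Fully oxidizing 10 nmol of this porphyrin requires roughly 1 µmol, so there is ample capacity to destroy it without irradiation. Capacity does not guarantee reaction, since persulfate digestion works best on dissolved material, and vanadyl octaethylporphine is robust and insoluble in water. That is a good reason for the pretreatment. However, the sample is only about 6 µg, and a thin film might be substantially digested during autoclaving. Even if light is essential, it may only need to turn the porphyrin into more polar products. A weaker source could achieve that within six hours, leaving persulfate to erase the difference.

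The isotope agreement does not resolve this, because complete conversion preserves the starting δ15N whichever step does the work. Other concerns are less serious. Reagent nitrogen matters against a sample containing only 40 nmol of nitrogen, but procedural blanks address it, and the reference materials check the denitrifier measurement. Residual dichloromethane could consume oxidant, and drying could remove volatile nitrogen products, but complete recovery argues against either being important.

The results would support using the whole LED and persulfate procedure for this compound at this loading, but there is a clear risk that they conceal unequal photochemical performance. It is uncertain whether persulfate alone suffices, and fairly certain that this design cannot tell. Before claiming equal effectiveness, she should add foil-wrapped tubes carried through the same digestion, and compare the sources at several shorter exposures, following loss of the Soret band before digestion. Low recovery in the dark and similar bleaching rates would support her reading.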